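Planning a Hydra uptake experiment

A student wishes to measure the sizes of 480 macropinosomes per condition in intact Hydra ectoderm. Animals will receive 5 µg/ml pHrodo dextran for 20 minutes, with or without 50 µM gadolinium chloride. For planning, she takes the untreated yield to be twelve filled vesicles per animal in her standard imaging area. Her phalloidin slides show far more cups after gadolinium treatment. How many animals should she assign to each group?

She should assign forty to each. Animals needed equals the target count divided by control vesicles per animal, here 480/12.

It is tempting to shrink the treated group, but phalloidin reports cups, and only dextran retained after washing reports engulfment. A cup that stalls or aborts adds to the first count without adding to the second. Under these conditions gadolinium markedly increases cups with no detectable increase in filled vesicles. Assuming a fourfold gain and using ten animals would leave her with roughly 120 vesicles.

The evidence covers one dose and pulse length and does not exclude a modest effect. To justify a reduction, she needs a gain in a dextran pilot with at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. She should pulse the groups in parallel, wash, relax them in 2% urethane and image immediately, because urethane is cytotoxic.

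She should also check the first treated batch. If cups and cargo disagree, filming actin and dextran together will show what fraction of cups leave a filled vesicle.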